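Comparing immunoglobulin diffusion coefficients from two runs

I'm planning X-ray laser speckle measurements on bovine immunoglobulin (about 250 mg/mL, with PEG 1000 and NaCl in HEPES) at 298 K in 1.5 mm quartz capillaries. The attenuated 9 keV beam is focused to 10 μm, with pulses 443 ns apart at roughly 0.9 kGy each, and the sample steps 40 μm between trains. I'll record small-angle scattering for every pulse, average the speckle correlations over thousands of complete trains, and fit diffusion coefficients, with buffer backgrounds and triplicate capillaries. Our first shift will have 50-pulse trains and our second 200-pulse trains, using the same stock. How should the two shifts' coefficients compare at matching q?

You should not expect them to match. Averaged over complete trains, the 200-pulse shift will probably give lower apparent diffusion coefficients, with more stretched decays, and even the 50-pulse value may not represent undamaged protein.

The same stock at the same q and temperature would give the same coefficient if the beam left it unchanged. The 40 μm step supplies fresh sample between trains, but within a train every pulse hits essentially the same volume. Fifty pulses deliver roughly 45 kGy in 22 μs, and 200 deliver roughly 180 kGy in 89 μs. Both are large doses for a protein in solution.

Could the measurement finish before the damage develops? That would require the chemistry and aggregation to take longer than a train. At 250 mg/mL, however, hydroxyl radicals reach protein within nanoseconds, and neighbouring antibodies are already nearly touching, with PEG adding attraction. Moving a few nanometres takes roughly microseconds, so there is time for cross-linking and clustering. Three quarters of the pulses in each long train probe sample that has received more dose than the short trains ever reach, and the resulting clusters move more slowly.

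Heating pushes the other way, at roughly 0.2 K per pulse before heat escapes, and may speed up the motion early in a train. This makes the size of the gap hard to predict, and there is no reason for the two effects to cancel. Thousands of trains and triplicate capillaries will simply reproduce the bias, while buffer subtraction cannot remove a change in the protein.

Since you record every pulse, calculate two-time correlations and follow both the scattering intensity and the decay rate against pulse number. The first 50 pulses of the second shift should agree with the first shift. For the unperturbed coefficient, use only the early window in which neither quantity changes, and repeat with stronger attenuation to extrapolate towards zero dose and dose rate.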